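Flow cytometry counts natural killer cells partly by excluding anything bearing the T cell marker CD3. After culture with activated T cells, however, killer cells carry borrowed CD3 and are wrongly thrown out. More generally, a marker that endures beyond its original setting can testify to something that is not there.

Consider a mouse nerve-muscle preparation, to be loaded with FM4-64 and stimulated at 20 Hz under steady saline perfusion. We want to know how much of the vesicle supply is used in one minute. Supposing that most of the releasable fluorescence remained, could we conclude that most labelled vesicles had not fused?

The inference treats a lasting marker as proof of a particular state, so anything that keeps the marker after changing state is misclassified. Just as CD3 need not mean a T cell, dye need not mean an unused vesicle. FM4-64 is slow to leave membrane and could be recaptured with it, inflating the apparent unused supply.

The conclusion holds only if dye escapes before retrieval, which perfusion cannot ensure. Here the remedy is to remove the misleading marker. Findings in cultured neurons are mixed, and this junction needs its own test. Repeat with about 1 mM Advasep-7, a dye scavenger, flowing throughout stimulation. Faster loss would point to retention. Then confirm that rapidly dissociating FM2-10, also with scavenger, destains no faster.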